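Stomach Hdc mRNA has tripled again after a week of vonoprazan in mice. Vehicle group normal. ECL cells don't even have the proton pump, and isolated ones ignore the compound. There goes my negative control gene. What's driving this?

Gastrin is almost certainly driving it. Vonoprazan blocks parietal cell acid secretion, and the higher pH releases antral G cells from somatostatin restraint. Gastrin then stimulates CCK2 receptors on ECL cells, where Hdc is a classic target. Isolated cells lack that loop, so your result is good evidence that the drug worked.

Measure plasma gastrin and gastric pH at harvest, with feeding matched between groups. To establish cause, run vehicle and vonoprazan with or without a CCK2 antagonist such as netazepide, about six mice per group. It should prevent the Hdc rise while gastrin stays high. Treating isolated ECL cells with 10 nM gastrin for a few hours will also show whether they can respond.

A week of high gastrin may begin expanding the ECL population, so count HDC-positive cells if you need to separate cell number from induction. Sample the same part of the corpus each time, since antral contamination dilutes the signal.

Keep Hdc as a marker of drug response. For a replacement control, test Tbp, Hprt and Rplp0 on your existing cDNA and keep the two steadiest. Avoid Chga, Slc18a2 and parietal cell genes, which can also respond to gastrin.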